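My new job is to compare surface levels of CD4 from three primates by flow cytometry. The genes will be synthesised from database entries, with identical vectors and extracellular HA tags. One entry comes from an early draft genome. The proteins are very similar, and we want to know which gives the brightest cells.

Before ordering, I need to know that these are the real proteins. A cytometer can't distinguish a species difference from a faithfully synthesised database mistake. RefSeq rhesus lymphocryptovirus gH is my warning: a probable assembly error near residue 614 preserves the frame but removes a cysteine and cripples expression. That is only one gene, so my entries may well be fine.

I'll trace each entry to its submission and find independent reads, or sequence source material. Then I'll align both versions with other CD4 proteins, residue by residue, because overall identity hides short defects. Lost cysteines, new prolines or mismatches beside a gap will send me to the native DNA to look for a brief frameshift. I'll order whatever reads and conservation jointly support.

Where versions disagree, I'll stain both alongside the other species, using matched constructs, and compare on-scale median fluorescence at equal transfection levels. Rescue by that segment alone would explain a dim population. Without rescue, I'll examine transfection, protein handling by the cell and real species differences.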